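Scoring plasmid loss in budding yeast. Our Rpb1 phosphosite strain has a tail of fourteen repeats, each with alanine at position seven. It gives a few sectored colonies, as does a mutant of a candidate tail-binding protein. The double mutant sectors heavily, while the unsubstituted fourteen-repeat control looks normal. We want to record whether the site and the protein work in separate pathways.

1. Leave the pathway unassigned. The native tail has about twenty-six repeats, so this strain carries three mutations.
2. Substitute every repeat of a native-length tail at the endogenous locus. Shortening can turn epistasis into strong synergy despite a normal-looking control.
3. Remake the double mutant, even if the phosphosite mutant behaves alike at both lengths. Length may matter only when the partner is also impaired.
4. Judge at native length, which removes the extra mutation. A double mutant resembling the stronger single mutant supports a shared pathway.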